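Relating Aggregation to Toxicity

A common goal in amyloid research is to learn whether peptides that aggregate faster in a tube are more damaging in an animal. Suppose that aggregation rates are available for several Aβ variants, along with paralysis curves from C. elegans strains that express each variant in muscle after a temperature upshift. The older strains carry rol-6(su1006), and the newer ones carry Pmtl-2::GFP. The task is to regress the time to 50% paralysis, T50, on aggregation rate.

Each paralysis time arises from a whole strain, including its co-injection marker. Although rolling looks like a handicap, Rollers paralyze later than intestinal GFP animals with an identical construct. Regressing raw times can thus create or conceal a relationship with aggregation. For each variant, first subtract the T50 of a wild-type Aβ strain sharing its marker, smg-1 background and run, and then regress those differences. If that reference is missing, repeat the assay with it included. Evidence for the delay comes from one laboratory and supports no universal correction.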